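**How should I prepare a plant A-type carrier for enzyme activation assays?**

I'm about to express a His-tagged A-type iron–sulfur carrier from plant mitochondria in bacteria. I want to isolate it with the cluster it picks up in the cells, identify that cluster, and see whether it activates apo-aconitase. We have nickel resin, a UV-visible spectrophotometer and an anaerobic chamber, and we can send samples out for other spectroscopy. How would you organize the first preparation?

**Best answer**

Try it both in the chamber and on the bench. Committing everything to the chamber can cost you the batch. His-tagged mouse ISCA1 can precipitate there, yet it comes through purification in air with an almost complete, transferable [2Fe–2S] complement. Mouse ISCA2 purifies anaerobically with its cluster, so family membership won't tell you what your plant protein needs.

1. Divide one pellet in two, so that both portions start with the same protein.
2. Lyse, clarify and run the nickel step on one portion in each atmosphere. Keep buffers, temperature and timing alike, and note any precipitate.
3. Record UV-visible spectra, using a sealed cuvette for the chamber sample, and compare band positions and shapes first. Air can turn the [4Fe–4S] cluster of HBx into [2Fe–2S] and shift some of yeast Fep1's cluster onto other cysteines. Both proteins stay loaded, so yield alone would miss the change.
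4. Send samples for Mössbauer or resonance Raman spectroscopy if the comparison is ambiguous.
5. Measure soluble protein, iron and sulfide to work out how much loaded carrier each route recovers.
6. Test transfer, treating the assay atmosphere as its own decision. An anaerobic assay works for air-purified mouse ISCA1 and is a reasonable start for yours. Include a reductant such as DTT, since aconitase needs a [4Fe–4S] cluster. Even for ISCA1, different groups get different loading and transfer results, so rely on your own measurements of both.

If only the bench portion gives usable protein, confirm the cluster type independently before adopting that route. One way is whole-cell Mössbauer spectroscopy of induced and uninduced cultures grown with ⁵⁷Fe. That identifies the form in the bacteria, which may differ from the form in plant mitochondria.

If both portions are usable and their spectra match, scale up the one with more soluble, loaded carrier. If their spectra differ, scale up in the chamber.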